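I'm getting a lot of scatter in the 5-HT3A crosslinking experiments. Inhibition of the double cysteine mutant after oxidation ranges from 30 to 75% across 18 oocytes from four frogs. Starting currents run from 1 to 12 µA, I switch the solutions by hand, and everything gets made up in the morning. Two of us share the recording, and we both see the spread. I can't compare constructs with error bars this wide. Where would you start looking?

I'd start with the solutions made in the morning. DTT oxidizes over hours, dilute peroxide decays with trace metals, and copper phenanthroline is best freshly mixed, which would affect you both equally. Plot your 18 values against time of day, then against starting current and frog. If inhibition fades through the day, make reagents just before each oocyte.

Next most likely is that some bridges form before you record, leaving a variable fraction to oxidize. Give every cell fresh 10 mM DTT for two minutes, wash for a fixed time, and use that response as baseline. Variable potentiation by DTT would point to this cause.

If the largest currents show the least inhibition, suspect series resistance. At 12 µA, just 1 kΩ costs you 12 mV. Inject less RNA and aim for 1 to 3 µA.

Hand switching matters mainly if you stop the reaction partway, so run one time course and use a timed exposure on the plateau. Test with saturating serotonin, typically 30 to 100 µM, at fixed intervals of about three minutes, because recovery from desensitization is slow. Require two baseline responses within 10%.

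Try six oocytes from one frog with these changes, plus two buffer-only controls. If the spread persists, check DTT reversal, since poor recovery suggests damage and calls for gentler oxidation. If you use peroxide, include both single mutants, because it can inhibit irreversibly through one unpaired cysteine. Should either lose more than wild type, 1 µM copper sulfate for 40 seconds may link the pair more cleanly, but test it on those controls first. When comparing constructs, interleave them within each batch.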